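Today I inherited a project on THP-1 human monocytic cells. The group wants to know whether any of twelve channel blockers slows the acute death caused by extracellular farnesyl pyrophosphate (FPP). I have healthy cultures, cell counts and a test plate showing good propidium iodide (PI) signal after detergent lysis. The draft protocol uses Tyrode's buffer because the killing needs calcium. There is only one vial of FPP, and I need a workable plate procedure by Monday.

What matters most is when the calcium goes in. FPP can precipitate in Tyrode's, probably leaving less for the cells, and a calcium-free stock won't prevent that in the well. I'll give lipid first and calcium last. For P815 cells, this format needs around 10 µg/mL rather than 30–60, though THP-1 cells may differ.

1. I'll wash twice in calcium-free PBS and resuspend in 0.9% NaCl with about 2.5 µg/mL PI. Potassium must stay low, since high levels delay or block death.
2. I'll plate 100,000 cells in 80 µL, preincubate with blockers for 20–30 minutes, and take a baseline near 531 nm excitation and 632 nm emission.
3. I'll mix in 20 µL of 5× FPP in saline.
4. I'll wait 10 minutes without calcium, keeping this interval identical across wells. Fluorescence should remain flat.
5. I'll mix in 2 µL of 100 mM CaCl₂ to reach 2 mM. Magnesium won't substitute.
6. I'll read immediately and about every 30 seconds for 60 minutes, then divide each trace by its baseline.

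The response is steep, so my pilot will cover 6, 9, 12, 18 and 30 µg/mL. Doses near threshold may take most of the hour to show anything. I'll screen at the lowest one that works reproducibly.

Wells with only FPP or only calcium should exclude PI. I'll include 100 µM triphenylphosphine oxide as a protective control, look for precipitate under the microscope, and check that any hit isn't simply chelating calcium.

The explanation for the saving is unproven, since saline and Tyrode's also differ in magnesium, potassium, glucose and pH buffering. I'll therefore run both orders in saline. If the group later asks about potency in tissue, I'll need calcium present throughout.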